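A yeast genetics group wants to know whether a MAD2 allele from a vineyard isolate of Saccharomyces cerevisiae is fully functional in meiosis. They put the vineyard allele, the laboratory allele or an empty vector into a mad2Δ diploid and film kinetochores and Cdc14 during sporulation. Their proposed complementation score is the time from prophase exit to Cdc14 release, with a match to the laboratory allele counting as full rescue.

A quick verdict could credit a defective allele with rescue, because opposing changes can add up to a normal score.

To see why, let A be the time from kinetochore reclustering to splitting, M the time from splitting to anaphase I, and E the amount by which Cdc14 release leads anaphase. The recorded score is then S = A + M − E.

In wild type and mad3Δ, release is a reasonable anaphase marker, so E is small. In mad2Δ and mad1Δ, release often precedes splitting, which means that E exceeds M. The error can therefore be longer than metaphase itself. Its size is not established, so no standard correction exists.

To remove E, image Rec8-GFP with red kinetochores and define anaphase by abrupt, sustained loss of most Rec8. Verify in each strain that this accompanies poleward separation.

That leaves A + M. Losing Mad2 raises A and lowers M, so the sum remains ambiguous. Measure each term separately and require both to match the laboratory allele before concluding that timing is rescued.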